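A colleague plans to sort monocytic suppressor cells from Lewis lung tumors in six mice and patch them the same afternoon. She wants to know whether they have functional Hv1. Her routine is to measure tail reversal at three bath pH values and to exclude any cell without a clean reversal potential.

That exclusion rule could discard real Hv1 cells, since their small currents appear to make tails unreliable. If a pilot confirms this, she should run two-second ramps from −60 to +150 mV instead. She should fit each sweep between −60 and −30 mV, subtract that line throughout, and read near +145 mV. Hv1 current falls reversibly as the bath goes from pH 7.4 to 5.7, and 200 µM ClGBI, given last, removes about three quarters. I would accept cells showing both effects, with a statement that selectivity was not measured.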